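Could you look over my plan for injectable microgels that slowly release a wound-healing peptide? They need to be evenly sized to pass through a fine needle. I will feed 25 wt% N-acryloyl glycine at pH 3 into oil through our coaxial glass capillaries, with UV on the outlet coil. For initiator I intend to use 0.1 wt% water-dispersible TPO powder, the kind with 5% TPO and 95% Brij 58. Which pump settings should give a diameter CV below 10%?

Change the initiator before you touch the pumps, because your mixture will give a CV above 50%. Bring the powder down to 0.001 wt%, which means 20 mg of a 0.1 wt% aqueous stock in every 2 g of feed, and leave the monomer at 25 wt%.

Then set the feed to 60 µL/h and the oil between 2400 and 3600 µL/h for a CV of around 5%. At 4800 µL/h you would get around 15% and miss your target. Give the droplets about 20 minutes in the lit coil, enough for more than 90% conversion, and look at the product under a microscope. Should there be debris, try a longer exposure before more powder.

Why would an initiator affect size at all? Probably because this one is nearly all surfactant, which lowers interfacial tension and nudges steady dripping toward a jet. It could instead be the nanoparticles, or scattered UV starting the cure at the tip. Reducing the powder addresses all three, so make your first batch at 0.001 wt%.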